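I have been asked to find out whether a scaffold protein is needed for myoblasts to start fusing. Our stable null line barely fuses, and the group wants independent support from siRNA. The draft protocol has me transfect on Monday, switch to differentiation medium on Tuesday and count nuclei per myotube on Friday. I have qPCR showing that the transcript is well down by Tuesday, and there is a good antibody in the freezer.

Most people would start the clock when the transcript drops. But scaffold made before Monday could last long enough to support fusion, giving normal myotubes even if it is essential. I will stain cells daily and calculate the fraction remaining as (knockdown − background) / (same-day control − background), using the null line for background. I should predict a null-like defect only if most cells lose the protein before fusion begins. Otherwise I will transfect earlier and measure again. Normal fusion with scaffold still present would show only that the cells tolerate that much depletion.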